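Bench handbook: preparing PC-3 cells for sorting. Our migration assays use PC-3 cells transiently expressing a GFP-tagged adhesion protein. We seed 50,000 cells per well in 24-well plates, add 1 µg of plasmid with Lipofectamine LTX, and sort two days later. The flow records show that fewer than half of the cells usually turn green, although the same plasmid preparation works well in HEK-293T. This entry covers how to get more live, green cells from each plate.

Begin by cutting the DNA about tenfold while leaving the lipid volume alone. PC-3 cells take up plenty of plasmid, so adding more is unlikely to help. The excess probably activates DNA sensors such as cGAS and IFI16, whose downstream defenses suppress expression. A much smaller dose can turn a positive minority into a majority.

1. Set up triplicate wells with 1, 0.5, 0.25, 0.1 and 0.05 µg of plasmid. Expect the best dose near 0.1 µg, which a narrow series around our old dose would miss.
2. Give every well 2.75 µL of LTX. Scaling lipid down to preserve the customary ratio changes delivery too, and 27.5 µL per µg is workable here.
3. Leave out carrier DNA. Empty vector is also foreign DNA and may erase the gain, though this is untested.
4. Record percent positive, brightness and viable count at 24 and 48 hours, because they may peak at different doses.
5. Calculate sorting yield as viable cells × positive fraction. Adopt the lowest dose on the plateau, since extra DNA buys no extra cells.
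6. To check for an immune response, measure IFNL1 by RT-qPCR or interferon lambda by ELISA across doses, including lipid-only wells. Avoid relying on downstream antiviral genes, as most remain induced even with little DNA.
7. Try keeping serum present during transfection, which may add several percentage points. If yield remains inadequate, use electroporation, which can reach most cells with less immune induction.

Confirm the dose with each construct, because support for it is limited to one line, reagent and reporter. The immune explanation is also unproven, since more lipid per microgram may simply make better complexes. Before extending this entry to another line, look for cytokine induction after transfection. HEK-293T cells largely lack the sensors, and T cells may be limited by uptake, so neither is a likely beneficiary.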